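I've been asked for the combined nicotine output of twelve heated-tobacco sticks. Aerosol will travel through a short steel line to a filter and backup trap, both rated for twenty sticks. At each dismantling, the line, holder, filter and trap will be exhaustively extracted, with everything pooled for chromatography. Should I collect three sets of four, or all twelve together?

Overloading is the obvious fear, but twelve is comfortably within the rating.

What catches my eye is one sample after another crossing the same surfaces, which can detain molecules on their way. With an online analyser downstream, nicotine can appear lower and later as sticks accumulate, probably because condensate stores it. I would then believe only the earliest sticks on a clean path, while nicotine still arrived with the volatile gases.

For that to mislead me, though, either arrival time must matter or the detained nicotine must escape counting. I need only a total, and every surface is extracted. Deposits may well catch more from stick twelve than from stick one, but that nicotine ends up in the same flask wherever it stops.

Splitting the collection would just add handling. I'll run all twelve together, extract as planned, and report the pooled amount.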